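Gelatin methacryloyl (GelMA) printed into a gelatin microparticle bath comes out more than ten times softer than the same ink cast in a mold, even at 100% infill, and swells about twice as much. Cast measurements therefore badly overstate such a print's storage modulus, G′. If you must plan today, expect an ink that casts at 10 kPa to print at hundreds of pascals.

Printing and casting differ in extrusion, curing surroundings and sample thickness, so this is not a like-for-like test of the bath. Trapped particles may melt out and leave pores, but weaker curing, dilution or poorly fused filaments could also explain the softness.

Anyone who needs a particular stiffness should measure prints after bath removal beside castings from the same batch, matching thickness, light exposure and rinsing. Include some prints cured for longer, and adjust your curing if that closes much of the gap.

Until you have those values, dividing the cast G′ by 15–20 is a rough first guess. Workable measurement settings are 8 mm punches, sandpaper-faced parallel plates, 37 °C, 1% strain and 0.1 rad/s. Prints vary more than castings, so use about three independent batches and record the extrusion pressure.

Measure swelling, which is wet mass divided by freeze-dried mass, after a day at 37 °C in your culture medium. Phosphate-buffered saline gives more swelling than stem cell medium, especially in prints. Swelling does not replace a modulus measurement.

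Adding stem cells changes initial stiffness little. However, expect prints of about 50% functionalized GelMA with vigorous growth to soften sharply within a week, while highly functionalized prints with less growth hold up. Growth and functionalization differ together here, so ageing of the gel could be responsible as well as the cells.

The gap between printing and casting is known for cell-free, 95% functionalized porcine GelMA at 10%, printed pneumatically as 1.2 mm slabs in FRESH v2.0 and cured at 405 nm for 20 seconds per side. Check its size before relying on it with other GelMA types, lots, concentrations, baths or printers. Prints of different GelMA types differ from each other by less than this gap, although source and lot still matter. Cast measurements remain right for constructs that you use as castings.

By default, plan for GelMA printed in this kind of bath to be roughly 15 times softer than its castings, and report the modulus of the prints themselves, measured at the culture times that matter to your experiment.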